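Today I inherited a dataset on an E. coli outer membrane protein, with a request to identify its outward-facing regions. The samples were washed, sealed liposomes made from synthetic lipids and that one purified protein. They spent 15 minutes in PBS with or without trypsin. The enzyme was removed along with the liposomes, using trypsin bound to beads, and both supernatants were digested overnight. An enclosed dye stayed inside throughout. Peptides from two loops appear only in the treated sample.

The usual approach is to subtract the control and call the remaining peptides exposed, which can fail with live bacteria because trypsin may change the release or recovery of soluble exported proteins such as FlgM. My samples, however, contain one purified membrane protein in synthetic lipid. They have no export machinery or secreted proteins, so that problem cannot arise, and the retained dye indicates that they stayed sealed. I will subtract as usual, map the remaining peptides, and report both loops as accessible from outside the liposomes, leaving undetected regions unassigned.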